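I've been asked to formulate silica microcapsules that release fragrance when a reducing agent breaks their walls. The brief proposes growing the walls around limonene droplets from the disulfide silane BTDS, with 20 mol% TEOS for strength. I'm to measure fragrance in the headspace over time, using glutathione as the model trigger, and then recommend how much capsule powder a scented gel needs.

A headspace curve records whatever escapes through the walls, by leakage or by breakage. Any powder loading I calculate therefore depends on whether reduction really opens them.

I can't read that from the feed. On DNA origami crystals, a coating made with five BTDS per TEOS won't dissolve in glutathione, whereas glutathione disrupts one made with BTDS in place of all the TEOS. My brief contains even more TEOS. Still, findings on blends vary from lab to lab, and droplets might behave differently. Pure BTDS might also need longer to form a tight wall.

So I'll make the blend and a BTDS-only version at matched dose and time. Each gets incubated with and without fresh 10 mM glutathione, initially for three hours. Origami reveal lost protection when magnesium is removed; my equivalent is fragrance escaping, with uncoated emulsion as the reference. I won't demand that the solids vanish, since a disrupted coating can leave silica behind.

I'll start development without TEOS and calculate loading only for capsules that hold their fragrance until reduced.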